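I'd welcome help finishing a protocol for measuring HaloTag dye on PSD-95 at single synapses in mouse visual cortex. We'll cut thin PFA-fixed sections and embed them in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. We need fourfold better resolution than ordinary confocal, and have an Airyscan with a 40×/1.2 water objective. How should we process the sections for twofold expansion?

Many would doubt that twofold is enough, but your Airyscan supplies roughly the other factor of two.

The real constraint is that your readout rides on a molecule that expansion protocols deliberately damage. Once such a molecule is fragmented or loosened from its neighbours, its label can diffuse away. Protease or hot SDS could thus release tagged PSD-95 and make every synapse seem to contain less.

Use neither. Anchor lightly, with 0.033 mg/ml acryloyl-X in PBS for an hour, soak in gel solution on ice for 30 minutes, and polymerize for an hour at 37°C. Three hour-long washes in pure water then suffice. Unsoftened sections in this gel can settle at about twofold, uncracked, so PBS isn't needed to hold them back.

Water hasn't worked for every lab, so start with one section. Verify the expansion factor, examine it for splits and warping, and compare its summed fluorescence above background before and after.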